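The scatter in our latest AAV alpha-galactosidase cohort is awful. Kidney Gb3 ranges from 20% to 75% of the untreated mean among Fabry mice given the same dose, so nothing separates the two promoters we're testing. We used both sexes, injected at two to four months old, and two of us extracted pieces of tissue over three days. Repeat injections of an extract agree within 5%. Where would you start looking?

I'd start with sex. Male mice generally get much better AAV liver transduction than females, and they also store considerably more kidney Gb3, so a pooled untreated mean could produce much of this spread. Replot each mouse against untreated animals of its own sex, and check that the females are all homozygous. Then mark the points by injection age, operator and extraction day.

Next comes delivered dose, since partial tail vein injections are easy to miss. Measure plasma alpha-galactosidase activity and liver vector genomes. Low values for both suggest poor delivery, while normal genomes with low activity suggest antibodies against the enzyme or poor expression, which an anti-enzyme ELISA helps separate.

If activity is similar but Gb3 still varies, suspect sampling. Cortex and medulla differ in Gb3, so small pieces aren't interchangeable, and your 5% agreement only clears the instrument. Homogenize the remaining kidney from three high and three low mice, and have both people extract aliquots, adding internal standard first. If the mice converge, the original sampling or preparation was responsible. A consistent gap between operators points to extraction.

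You may rescue this cohort by analyzing log Gb3 with promoter, sex and age in the model. For the next, use males within a two-week age window, homogenize half kidneys and balance promoters across extraction batches.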